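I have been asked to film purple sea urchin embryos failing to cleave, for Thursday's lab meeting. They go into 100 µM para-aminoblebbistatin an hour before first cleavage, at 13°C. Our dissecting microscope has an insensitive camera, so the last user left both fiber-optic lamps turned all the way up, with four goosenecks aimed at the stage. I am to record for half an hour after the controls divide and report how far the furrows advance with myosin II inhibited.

Those lamps are my first concern. The drug is called photostable, yet 5–7 minutes of such intense white light can lift the block with no washout. Arrested embryos already have myosin and actin waiting at the equator, which is probably why they furrow so promptly. My film could show complete division, and I would wrongly blame a weak inhibitor.

I will therefore keep the culture under foil and take my timing from solvent-treated siblings. Every five minutes I will withdraw 250 µL, photograph it quickly in dim transmitted light and discard it. Those stills will give me the furrow depths. Some elongation or slight constriction 20–30 minutes after the controls divide is normal during arrest.

Afterward I will put one small sample under the full lamps for seven minutes and compare it with covered siblings at the same temperature, counting furrows and finished divisions separately. I need a thermometer in that dish, because drug inactivation is only inferred and heat may contribute. No safe light level is established, so I will also try several viewing times beforehand.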